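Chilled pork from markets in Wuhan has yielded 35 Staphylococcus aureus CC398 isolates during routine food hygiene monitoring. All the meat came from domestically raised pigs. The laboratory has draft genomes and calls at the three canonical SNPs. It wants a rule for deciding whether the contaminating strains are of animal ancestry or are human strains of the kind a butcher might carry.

The pigs were raised in China, which determines what the SNPs can tell us.

An allele records descent. The livestock alleles mark one branch, the classic lineage of Europe and North America. A branch that adapted to animals separately does not inherit them, and China has such a clade, including pig MRSA. Ignoring unresolved lineages, it follows that:

"Human" calls = human-associated isolates + regional livestock isolates.

Separating those terms requires variation elsewhere in the genome and relatives of known host. Therefore, build a recombination-masked core-genome tree containing Chinese animal genomes, including methicillin-susceptible ones, alongside worker, patient and international references.

Host history also shapes gene content. Human immune evasion genes (scn, chp, sak) tend to be lost in animals, while local farming selects its own resistance genes. Supported membership of the regional animal clade should thus coincide with an absent or incomplete cluster and often tet(L), where classic isolates usually have tet(M).

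Count both livestock clades as animal ancestry and list uncertain placements separately. Ancestry alone cannot show who or what contaminated the meat.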